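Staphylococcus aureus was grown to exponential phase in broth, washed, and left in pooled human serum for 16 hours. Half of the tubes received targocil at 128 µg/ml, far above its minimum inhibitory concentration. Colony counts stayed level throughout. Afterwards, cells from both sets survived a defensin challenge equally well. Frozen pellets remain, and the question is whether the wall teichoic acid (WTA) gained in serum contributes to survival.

These data arise from cells that build wall without multiplying. If B is WTA per cell in broth and S is the amount after serum, the gain is S − B. An inhibitor lets a fraction f of that gain through, so treated cells carry I = B + f(S − B). Rearranging gives

f = (I − B)/(S − B).

Equal survival is informative only if f is near zero. Broth potency cannot supply f, and counts stay level whether or not the drug works. In serum, the export inhibitor targocil can leave D-alanylated WTA elevated even at this dose.

Therefore, measure f. Repeat with separate cultures containing the first-step (TarO) inhibitors tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, alongside targocil, broth and serum-only controls. Use one serum batch and confirm unchanged viability. Extract equal cell numbers, quantify polymer on alcian blue-stained native gels, and assay D-alanine enzymatically.

Interpret survival once both readouts give f near zero with both TarO inhibitors, since tunicamycin can also affect peptidoglycan. These doses rest on one strain background, so verify them in yours.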